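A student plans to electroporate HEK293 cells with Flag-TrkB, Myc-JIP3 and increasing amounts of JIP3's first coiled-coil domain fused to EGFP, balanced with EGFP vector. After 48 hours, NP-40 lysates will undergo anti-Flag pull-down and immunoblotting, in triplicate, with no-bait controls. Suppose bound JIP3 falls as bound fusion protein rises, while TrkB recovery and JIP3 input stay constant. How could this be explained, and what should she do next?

I begin with what the bands measure, which is Myc-JIP3 and fusion protein that stay on anti-Flag beads through washing. Constant TrkB recovery and JIP3 input exclude less bait or less available protein as the cause of the decline, and the balancing vector controls for DNA load and EGFP. If the coiled coil, CC1, had no effect on the complex, bound JIP3 would stay flat.

Could something else give these bands? Coiled coils can be sticky, so the fusion might accumulate on beads regardless of TrkB. That would appear in the no-bait controls, particularly at the highest dose, and would not readily explain the loss of JIP3.

I also wonder whether CC1 pairs with full-length JIP3 and disables it. Simple sequestration would lower bound JIP3 without bringing more fusion down with TrkB, while merely riding on JIP3 would make the fusion's recovery depend on a partner that is disappearing. Mixed dimers could contribute, but the reciprocal pattern is more simply explained by CC1 occupying the receptor complex itself.

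Overexpression could drive an association that is rare at natural levels. That limits what I would claim about neurons, but it does not undermine displacement in this experiment, where excess fragment is the intended tool. Indiscriminate association would also be less likely to show orderly, saturable competition.

My reading is that CC1 competes with full-length JIP3 for the same or an overlapping site on TrkB or its complex, making it a candidate dominant negative. She should next confirm that CC1-EGFP comes down with TrkB without Myc-JIP3, while EGFP alone does not, and use purified CC1 and TrkB cytoplasmic domain to test whether binding is direct. She can then express the fusion in neurons and ask whether it reduces endogenous TrkB–JIP3 co-precipitation and anterograde TrkB transport, using an unrelated cargo to check specificity.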